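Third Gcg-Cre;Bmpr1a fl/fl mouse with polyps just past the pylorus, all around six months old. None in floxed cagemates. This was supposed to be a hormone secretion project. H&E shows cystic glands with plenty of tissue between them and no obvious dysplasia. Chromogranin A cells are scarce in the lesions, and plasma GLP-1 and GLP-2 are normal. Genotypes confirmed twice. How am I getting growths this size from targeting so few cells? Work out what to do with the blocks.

My best bet is that I'm targeting more cells than I thought. Gcg-Cre, at least the BAC transgenic, also recombines in hormone-negative mesenchymal cells of the villus core. Cystic, nondysplastic glands in abundant stroma resemble juvenile polyps, which stromal loss of BMP signalling can produce, though I still need to show Bmpr1a is deleted there. Scarce endocrine cells and normal GLP-2 argue against hormone-driven growth. Recombination in epithelial stem cells comes second, and routine genotyping would reveal neither.

I'll cut serial sections of polyp, adjacent mucosa and matched cagemate duodenum.

- The deciding test is to microdissect stroma and epithelium separately and PCR for the recombined Bmpr1a allele, keeping amplicons under 200 bp for paraffin. Strong stromal deletion supports my bet, while deletion throughout glands points to stem cells. BaseScope against the floxed exon is the fallback if they won't separate cleanly.
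- Staining for pSMAD1/5/9 should show which compartment has lost signalling.
- PDGFRα, vimentin, αSMA, desmin and Ki67 will show what has expanded, and Alcian blue/PAS will help exclude Brunner's gland lesions.

Meanwhile, I'll cross this Cre to Ai9, or borrow existing reporter tissue, and look for labelled stroma just past the pylorus, co-staining for GLP-1, vimentin and αSMA. I'll use adults and score many villus cores, since labelling appears after birth and is clustered, and add knockouts when I can, as deletion may expand these cells. Staining for Cre would miss transient developmental expression.

If it's stromal, the secretion project needs another driver, such as a Gcg-CreERT2 knock-in induced in adults and validated the same way. I'll also watch the remaining mice for weight loss and anaemia, since polyps there can obstruct or bleed.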